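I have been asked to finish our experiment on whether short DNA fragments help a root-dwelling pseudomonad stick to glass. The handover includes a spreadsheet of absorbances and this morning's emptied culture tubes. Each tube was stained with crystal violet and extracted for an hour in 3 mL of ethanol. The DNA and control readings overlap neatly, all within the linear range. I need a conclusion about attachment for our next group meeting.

Most people would start with a t-test on the spreadsheet, and I am tempted too. But that compares attachment only if both groups gave up the same share of their stain. If DNA made the layer more retentive, an increase could still be sitting in the tubes, however tidy my numbers are.

I will check them against white card, then put 3 mL of 10% (v/v) acetic acid into all of them, whatever their appearance. After an hour of contact with the entire ring, I will read at 570 nm against acid. Lingering color means further rounds for both groups until the readings are close to blank.

I cannot simply add absorbances from different solvents, so I need standards in each, plus uninoculated tubes with and without DNA. Each mass will be blank-corrected absorbance times dilution factor times volume, divided by the calibration slope.

I will present both fractions and a confidence interval for the difference in totals. The answer may stay the same. If staining rises, I will need independent counts before attributing it to cells, since DNA and matrix also take up dye.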